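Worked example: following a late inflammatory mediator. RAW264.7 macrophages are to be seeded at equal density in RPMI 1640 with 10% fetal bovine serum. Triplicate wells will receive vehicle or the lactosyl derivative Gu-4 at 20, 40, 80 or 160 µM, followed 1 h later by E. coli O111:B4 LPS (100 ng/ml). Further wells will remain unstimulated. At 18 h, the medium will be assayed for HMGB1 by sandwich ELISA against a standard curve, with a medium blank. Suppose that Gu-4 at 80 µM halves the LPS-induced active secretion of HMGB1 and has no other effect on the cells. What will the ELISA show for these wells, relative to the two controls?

A sandwich ELISA measures immunoreactive HMGB1 in the medium, however it arrived. After subtraction of the medium blank, which accounts for any cross-reacting HMGB1 in the bovine serum, the signal comprises basal release, LPS-induced active secretion and any additional leakage from dying cells. HMGB1 is a late mediator, so 18 h is a suitable time to see secretion.

The main risk is passive leakage, because HMGB1 is an abundant nuclear protein and Gu-4, as supposed, leaves that route untouched. If leakage supplied a fifth of the LPS-induced rise, halving secretion would reduce the rise by 40%. If it supplied half, the reduction would be only 25%. Leakage would therefore have to rival secretion to change the picture substantially. LPS at 100 ng/ml for 18 h is a routine stimulus that leaves healthy, uncrowded RAW264.7 cultures largely intact, so a modest contribution is more likely. LDH in the same medium would show its extent.

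A second possibility is that serum proteins mask some HMGB1 from the antibodies, lowering recovery relative to the standards. Every well contains the same 10% serum, however, so a proportional loss would alter the absolute concentrations while preserving the relative positions of the groups.

The 80 µM wells should therefore read clearly below vehicle plus LPS and above the unstimulated wells, roughly midway between them, or slightly higher if LPS causes some leakage. It is the increment over baseline that halves. For illustration, if the unstimulated wells read 10 ng/ml and the LPS controls 50 ng/ml, the treated wells should read about 30 ng/ml.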